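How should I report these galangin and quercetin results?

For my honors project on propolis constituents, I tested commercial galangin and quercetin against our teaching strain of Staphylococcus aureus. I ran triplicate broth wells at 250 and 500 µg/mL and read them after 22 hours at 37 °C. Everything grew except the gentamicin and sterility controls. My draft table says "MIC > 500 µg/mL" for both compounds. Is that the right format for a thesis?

Plates like yours can come about in two ways. The compound may fail to stop your strain at any dose up to 500 µg/mL, or it may work only in a band below the doses you chose. With some flavonols, growth comes back at merely two to four times the MIC. The higher dose may delay the culture for several hours, yet by the next day it has caught up. Precipitation or aggregation might explain this, but the cause is unsettled.

Your wells cannot separate those possibilities. At present you can write "no inhibition at 250 or 500 µg/mL after 22 hours; MIC not determined," provided growth matched the solvent control. Here is how to get a firmer answer.

1. Most importantly, run each compound at 8, 16, 32, 64, 128, 256 and 512 µg/mL, and look at all the wells. The active band may be one or two wells wide, and galangin's will not tell you where quercetin's lies.
2. Keep the solvent level identical, and prepare a bacteria-free blank for every dose.
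3. Work out inhibition dose by dose: 100 × [1 − (test − compound blank)/(solvent control − medium blank)].
4. Pursue a compound if any dose gives around 50% or better. Avoid averaging across doses or forcing an S-shaped curve.
5. Measure its MIC over 2–512 µg/mL, going lower if 2 inhibits. State the lowest dose that reliably prevents growth and list higher doses that grow.
6. If cloudy wells appear above clear ones, repeat with hourly OD600 readings for 24 hours. This separates pipetting slips from real reversals and catches temporary inhibition.

If everything grows across the series, "MIC > 512 µg/mL" is justified. That could well happen, because the evidence for reversal is narrow and labs differ even on the same compound. You will need to see what your teaching strain does.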